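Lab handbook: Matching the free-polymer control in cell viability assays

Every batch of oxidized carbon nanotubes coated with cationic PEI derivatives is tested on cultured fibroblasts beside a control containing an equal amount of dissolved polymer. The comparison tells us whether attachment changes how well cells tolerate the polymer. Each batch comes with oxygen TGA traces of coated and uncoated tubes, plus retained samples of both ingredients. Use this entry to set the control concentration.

Base the control on nitrogen content, and do not take the loading from the TGA traces. Coated tubes appear to combust along with the polymer while uncoated tubes are still stable, so even a blank-corrected loading may be two- to threefold high. The control wells would then receive too much polymer, making attachment look protective.

1. Wash a portion of the batch until free polymer and nitrogen-containing solvents or buffers are gone, then dry it fully. Leftover nitrogen reads as coating, and water distorts the mass.
2. Order replicate CHN analyses of the batch, its parent tubes and the retained polymer. Use that exact derivative, because quaternization and counterions alter the nitrogen percentage.
3. Confirm that the batch exceeds the parent tubes in nitrogen by much more than the replicates vary. Otherwise, the difference cannot support a dose.
4. Compute the polymer mass fraction as w = (N_batch − N_parent)/(N_polymer − N_parent). This allows for nitrogen already in the tubes and assumes that attached and free polymer share one composition.
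5. Multiply the coated-tube dose by w to set the control. As an illustration, 40 µg/mL with w = 0.15 calls for 6 µg/mL of polymer. A tubes-only control takes the remaining 34 µg/mL.
6. Compare the TGA loss at 400 °C with the polymer content plus the parent tubes' share of the loss. A large surplus points to tubes burning early. This explanation is inferred from a few related coatings, so never carry a correction factor between batches.
7. Where the preparation's supernatant and washes are available, assay their polymer and deduct it from the amount added. This checks w independently.
8. If TGA is all you can obtain, record the mass loss and mark the composition as undetermined. Do not describe the control as matched, because the polymer dose on the tubes is unknown.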